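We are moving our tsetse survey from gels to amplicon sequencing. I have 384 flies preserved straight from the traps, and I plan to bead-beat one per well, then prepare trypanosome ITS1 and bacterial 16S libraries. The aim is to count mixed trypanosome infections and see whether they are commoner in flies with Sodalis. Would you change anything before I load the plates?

Yes, load only the head with its proboscis. A sequencer reads swallowed parasites as readily as resident ones. Abdomens reportedly retain their DNA for up to eight days, so successive meals could look like a mixed infection in an uninfected fly. Heads appear to clear within 24 hours. A read-count cutoff cannot reliably separate the two sources.

1. Use a new blade for each fly and archive the bodies.
2. Freeze, crush and column-purify the heads, including blanks on every plate.
3. Make both libraries from that extract. Heads yield Sodalis, T. vivax and T. congolense, and much more T. brucei than gland dissections would lead you to expect.
4. Verify negatives with a tsetse PCR, and confirm missing Sodalis by qPCR.
5. Adjust the association for sex, age and each combination of site and fly species.

Those clearance times rest on limited ITS1 PCR evidence, and deep sequencing may see residue for longer. Sequence some matching abdomens to gauge the tissue difference. Describe your outcome as co-detection in heads, which omits midgut-only infections and does not demonstrate transmission.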